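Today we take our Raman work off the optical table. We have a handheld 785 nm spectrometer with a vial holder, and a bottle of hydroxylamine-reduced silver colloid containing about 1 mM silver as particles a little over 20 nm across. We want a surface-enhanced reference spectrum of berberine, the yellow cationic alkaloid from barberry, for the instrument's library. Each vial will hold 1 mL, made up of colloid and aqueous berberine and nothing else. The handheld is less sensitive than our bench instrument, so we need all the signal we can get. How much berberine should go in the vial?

The usual approach is to saturate the silver with 10 µM or more, and it can cost you most of your signal. With no salt added, berberine is also what aggregates the particles, and the aggregates it makes matter more than the number of molecules present. Expect a sharp maximum near 1 µM, a signal several times weaker at 10-100 µM, and nothing at 0.1 µM. A smaller spectrometer does not change that.

Probably too little berberine fails to neutralise the particles, while too much reverses their charge and restabilises them, although this is unconfirmed. Nor can you calculate the answer from monolayer coverage. Reasonable particle counts give anything from about 0.2 to 5 µM, which spans the whole peak.

So here is what you do. First, add 50 µL of 20 µM berberine to 950 µL of colloid, giving 1 µM, and measure immediately. For a single test, that is your recipe.

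Second, because this optimum is only coarsely known, for one recipe in water, check it on your own colloid. Prepare 0.1, 1, 10 and 100 µM, compare band areas over 1242-1308 cm⁻¹, and refine around the winner. Read every vial at the same age, and expect repeats to differ by 5-10%.

Third, record extinction spectra and look for the strongest aggregate band near 700 nm. I do mean the strongest. Overdosed vials aggregate too, so a colour change or the mere presence of that band is insufficient.

Fourth, normalise several Raman bands to their own maxima and plot them against concentration. If they move together, that argues against molecular reorientation as the cause.

Finally, if a vial is weak, try less berberine in fresh colloid before blaming the bottle. Compare bottles at one concentration, measure any unknown diluted as well as neat, and scan again if you introduce salt, a coating or a complex matrix.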